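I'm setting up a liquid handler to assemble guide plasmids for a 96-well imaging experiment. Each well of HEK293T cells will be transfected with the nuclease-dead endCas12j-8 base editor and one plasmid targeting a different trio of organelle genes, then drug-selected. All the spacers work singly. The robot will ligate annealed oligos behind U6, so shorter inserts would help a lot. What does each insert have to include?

What matters is that every well holds just three guides, with endCas12j-8, in transfected HEK293T cells. In that system, direct repeats are the only separators needed. Cas12j's dependence on RuvC for array processing in vitro might persuade you to add tRNAs or ribozymes for a dead editor, but those would lengthen every insert unnecessarily. Even a final ribozyme is dispensable. Program the robot to assemble three spacers, each following a repeat. If you want the configuration known to edit comparably to individual guides, put one HDV ribozyme in the shared backbone, immediately after the array.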